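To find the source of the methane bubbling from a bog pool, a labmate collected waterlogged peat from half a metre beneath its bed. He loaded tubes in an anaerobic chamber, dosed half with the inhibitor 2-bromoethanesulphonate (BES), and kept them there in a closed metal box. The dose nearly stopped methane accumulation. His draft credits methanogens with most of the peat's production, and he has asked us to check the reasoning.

Keep the conclusion, and calculate the inhibited share as (untreated rate − BES rate) / untreated rate, with uncertainty from the replicate tubes.

Had he incubated the pool's aerated surface water in daylight, we would ask for independent evidence such as mcrA transcripts. Under those conditions BES can drive methane production up, potentially disguising its own inhibitory effect. His peat was shut away from both air and light, where the familiar interpretation holds. The lost production is a sound estimate of methanogenesis, and is conservative if some methanogens remained active.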